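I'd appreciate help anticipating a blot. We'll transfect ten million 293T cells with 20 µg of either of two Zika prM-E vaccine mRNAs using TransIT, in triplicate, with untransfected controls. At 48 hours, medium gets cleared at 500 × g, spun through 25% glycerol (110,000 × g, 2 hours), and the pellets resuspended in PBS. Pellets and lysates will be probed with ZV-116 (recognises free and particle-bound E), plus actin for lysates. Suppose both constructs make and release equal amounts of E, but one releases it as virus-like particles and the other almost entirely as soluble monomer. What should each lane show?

Let's follow E through the tubes. Both constructs make and release the same amount, so the cells retain the same amount too. Both released forms survive the 500 × g clearing step, and the antibody sees both, so what matters is which reaches the ultracentrifuge pellet.

As rough estimates, we can put the particles at 70–100 S and the monomer at 4 S. Over this spin, particles can travel several centimetres through medium, while monomer moves only a few millimetres. The glycerol slows both, so particle recovery may be incomplete, but it should be enough for a blot. Monomer stays above the cushion and is discarded.

Could soluble E still contaminate the pellet through residual medium or cell debris? A trace could, especially after such gentle clearing. To make the lanes look alike, though, carryover would have to rival particle recovery, which is unlikely with a cushion and a well-drained tube.

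So we expect similar E bands at roughly 50–55 kDa in both constructs' lysates, no E in untransfected lysate, and even actin at about 42 kDa across all lysates. In the pellets, we expect a clear E band for the particle-forming construct, little or none for the monomer-releasing construct, and none for the untransfected control. That near-empty lane reflects a lack of particles despite equal secretion. To see the missing E, we would keep and blot the medium above the cushion, concentrating it if needed.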